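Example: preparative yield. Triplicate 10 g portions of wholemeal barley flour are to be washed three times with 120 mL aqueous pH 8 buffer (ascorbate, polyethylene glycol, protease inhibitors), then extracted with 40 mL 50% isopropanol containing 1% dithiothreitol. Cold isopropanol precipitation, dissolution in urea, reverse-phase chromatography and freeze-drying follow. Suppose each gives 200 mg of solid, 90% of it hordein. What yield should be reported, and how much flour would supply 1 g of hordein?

Each portion gives 200 mg × 0.90 = 180 mg of hordein. The yield is therefore 18 mg per gram of flour, or 1.8% by mass, and 1 g of hordein requires about 56 g of flour.

Could losses during the three large washes upset this calculation? Hordeins are poorly soluble in aqueous buffer, so the washes mainly remove albumins, globulins and other soluble material. More importantly, any hordein lost during washing, precipitation or chromatography is already reflected in the final weight. Such losses would matter when estimating the flour's total hordein content, but a preparative yield describes only what is recovered. The amount is also plausible, since 10 g of barley flour contains roughly 1 g of protein, of which about a third to a half is hordein.

The reported yield is 18 mg of hordein per gram of flour, at 90% purity. With the procedure scaled proportionally, about 56 g of flour will supply 1 g of hordein in 1.1 g of dried solid.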